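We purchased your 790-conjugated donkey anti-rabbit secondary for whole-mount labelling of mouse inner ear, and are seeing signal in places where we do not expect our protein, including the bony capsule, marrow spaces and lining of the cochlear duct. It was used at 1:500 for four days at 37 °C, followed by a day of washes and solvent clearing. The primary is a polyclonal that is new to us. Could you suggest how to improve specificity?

The new polyclonal is the first suspect, although marrow and bone can also retain secondary antibody. A no-primary control will separate the two.

1. Process a no-primary and an unstained cochlea alongside a fully stained one, and store and image them identically. Signal only with the primary implicates that antibody, signal with secondary alone implicates the conjugate, and signal in unstained tissue is autofluorescence, usually weak at 790 in freshly cleared samples.
2. If it is the primary, try threefold and tenfold further dilutions, first on cryosections to save time. The duct labelling could be real, so check knockout tissue or an independent antibody.
3. If it is the secondary, try 1:1,000 to 1:2,000 for two to three days at room temperature. Spin it at about 15,000 g for ten minutes and use the supernatant to avoid aggregates.
4. In either case, block overnight in 5% normal donkey serum with 0.3% Triton X-100, and keep serum in the antibody solutions. Extend washes to two or three days after each antibody, using PBS with 0.2% Tween 20 and 10 µg/mL heparin.
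5. For autofluorescence, perfuse out the blood and bleach overnight in 5% hydrogen peroxide in methanol at 4 °C before staining, if the epitope tolerates methanol.
6. If the duct signal is in the stria vascularis, check storage. In pigmented mice, the stria can develop nonspecific 790 and 647 fluorescence after a week or two in dibenzyl ether, so image within a week or clear in ethyl cinnamate. This would not explain the bone or marrow signal.

If secondary background persists, try a highly cross-adsorbed F(ab')2 fragment with a 647 dye, and send us the lot number and control images.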